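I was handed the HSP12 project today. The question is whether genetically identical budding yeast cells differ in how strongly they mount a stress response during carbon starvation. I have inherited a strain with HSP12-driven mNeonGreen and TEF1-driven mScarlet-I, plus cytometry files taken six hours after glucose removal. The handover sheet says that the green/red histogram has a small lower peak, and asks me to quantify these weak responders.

Before counting them, I should ask what else lowers green. Starvation strongly acidifies a subset of cells, where mNeonGreen fades and mScarlet-I holds up, however alike their listed pKa values look. That alone could produce this peak, particularly if its red is normal. Reversing the colors would only flip the error. I need a strain whose only red is HSP12-driven mScarlet-I, checked with heat shock. Then I'll gate unbudded singlets and divide red height by forward-scatter height. I'll starve constitutive controls alongside, and believe in weak responders only if the reporter splits while the red control stays unimodal.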